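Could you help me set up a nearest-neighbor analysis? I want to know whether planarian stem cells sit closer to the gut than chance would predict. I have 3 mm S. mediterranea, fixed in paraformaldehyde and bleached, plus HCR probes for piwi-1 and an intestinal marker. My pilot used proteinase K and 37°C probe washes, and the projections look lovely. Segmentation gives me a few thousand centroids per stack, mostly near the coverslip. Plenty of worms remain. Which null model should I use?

Secure the centroids first. The gut lies deep, so missing dim cells beside it would distort your distances, and projections can conceal that loss. Proteinase K helps reagents get in but barely brightens cells.

Restain spare worms, replacing digestion with DEEP-Clear S1 for 30 minutes at 37°C. Although sold on its ability to remove pigment, it markedly improves brightness and deep labeling in bleached animals too. Adding protease gains nothing further.

Rinse in 5× SSC with 0.1% Triton, prehybridize, and hybridize with 10 nM probes for two hours at 37°C. Give four 30-minute probe washes at about 23°C, which should roughly triple your signal. Amplify overnight, wash, post-fix, quench and mount in ProLong Glass. Never use Scale S4, which abolishes the fluorescence.

Support for this treatment is narrow and concerns signal quality, so check automated against manual counts in single planes beside the gut. Include irradiated and no-probe controls, because cooler washes are less stringent.

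For the null model, shuffle stem cell labels among parenchymal nuclei within each animal and recompute the distances.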